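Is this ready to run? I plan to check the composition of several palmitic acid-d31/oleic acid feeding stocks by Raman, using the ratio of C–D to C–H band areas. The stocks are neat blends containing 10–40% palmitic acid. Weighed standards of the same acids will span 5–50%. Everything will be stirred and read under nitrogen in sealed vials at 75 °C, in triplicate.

Any calibration with blended lipids raises the question of whether standards and unknowns share a physical state. It can fail if either separates into patches or packs differently from the other. Dried mixtures of these acids miss the ordered band of palmitate-loaded cell droplets, probably because of uneven mixing, which is why that work uses DPPC-d62 and DOPC.

At 75 °C, though, you are above the melting points of both acids, the higher being about 63 °C. Each stirred vial will hold one uniform liquid. Your unknowns are the same substances in the same state, and the standards bracket them. Run it as written, and read the compositions from your fatty acid curve.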